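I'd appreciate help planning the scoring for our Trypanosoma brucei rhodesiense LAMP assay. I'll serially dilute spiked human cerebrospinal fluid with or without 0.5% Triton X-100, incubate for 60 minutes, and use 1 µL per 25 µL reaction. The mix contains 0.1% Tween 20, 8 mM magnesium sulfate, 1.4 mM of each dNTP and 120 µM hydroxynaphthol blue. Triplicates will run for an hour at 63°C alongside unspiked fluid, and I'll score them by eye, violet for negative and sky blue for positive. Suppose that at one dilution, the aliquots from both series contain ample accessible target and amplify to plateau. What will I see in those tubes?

It helps to follow the dye through the reaction. Hydroxynaphthol blue is absent during the 60-minute detergent incubation, so it only meets Triton after a 25-fold dilution, at 0.02%. At that point it is in 8 mM magnesium, partly bound by 5.6 mM total dNTPs, with enough available to keep it violet. As amplification proceeds at 63°C, pyrophosphate accumulates and precipitates magnesium. The dye loses its bound metal and turns sky blue, and it stays that way as the tubes cool for scoring.

Could the carried-over Triton block that change? It would have to alter free magnesium substantially or draw much of the dye into micelles. Triton is nonionic and does not appreciably bind magnesium, while the highly charged, sulfonated dye favours water. The dye is also already in five times as much Tween 20, so the extra detergent changes its surroundings very little.

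The cerebrospinal fluid brings some calcium and magnesium, which the dye can bind, but only roughly 0.05 mM of each after dilution. That is small beside the millimolar pyrophosphate produced at plateau, and it is the same in both series and the unspiked controls.

You should see sky blue in all three tubes from both series at that dilution, with no meaningful difference between them, possibly with slight cloudiness from magnesium pyrophosphate. The unspiked controls should remain violet. Your scoring can stand as planned, and any benefit from Triton would appear only at dilutions where accessible target becomes limiting.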